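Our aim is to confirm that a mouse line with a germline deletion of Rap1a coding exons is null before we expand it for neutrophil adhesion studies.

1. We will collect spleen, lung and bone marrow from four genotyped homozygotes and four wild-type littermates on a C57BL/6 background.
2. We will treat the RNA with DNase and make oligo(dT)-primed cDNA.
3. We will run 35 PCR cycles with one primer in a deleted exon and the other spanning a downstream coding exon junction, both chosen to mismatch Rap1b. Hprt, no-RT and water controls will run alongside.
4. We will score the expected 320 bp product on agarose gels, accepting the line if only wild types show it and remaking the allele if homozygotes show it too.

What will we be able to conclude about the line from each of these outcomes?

One primer sits in a deleted exon, so a correctly genotyped homozygote cannot make the 320 bp product from that allele, whatever else the allele produces. A band in wild types alone would therefore confirm that transcripts containing that exon are gone. It would not show me that the line is null. A transcript that splices around the deletion would be invisible, and might encode a shortened protein. For a compact GTPase, I expect losing core coding exons to destroy function, but that depends on which exons are missing, and this gel adds little to that argument.

What would a band in homozygotes mean? Rap1b is unlikely, since both primers mismatch it. The water control covers contaminated reagents, and Hprt guards against failed cDNA giving a false blank. A processed pseudogene is more interesting, because it lacks introns and would match even the junction primer. DNase and the no-RT control deal with its genomic DNA. If such a copy is transcribed, however, it could give a product of the same size that depends on reverse transcription and passes every control. I don't know whether these primers match one, but choosing them against Rap1b does not exclude it. At 35 cycles, a trace of wild-type RNA carried over during dissection could also give a convincing band.

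A positive result could thus reflect a faulty allele, a mistyped animal or a template unrelated to the targeted locus, and size alone cannot separate them. I am confident that it would not justify remaking the line, just as a negative result would not establish the absence of protein.

I would keep the tissue collection but change the decision rule. Amplify from the retained exons flanking the deletion and sequence the products, along with any 320 bp band from a homozygote, to establish their origin and reading frame. Then blot marrow neutrophils with an antibody shown to distinguish Rap1a from Rap1b, since abundant Rap1b could make a true null look positive. Expand the line if the remaining transcript cannot encode a functional GTPase and Rap1a protein is absent, and remake it only if the targeted locus still yields a plausibly functional product.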